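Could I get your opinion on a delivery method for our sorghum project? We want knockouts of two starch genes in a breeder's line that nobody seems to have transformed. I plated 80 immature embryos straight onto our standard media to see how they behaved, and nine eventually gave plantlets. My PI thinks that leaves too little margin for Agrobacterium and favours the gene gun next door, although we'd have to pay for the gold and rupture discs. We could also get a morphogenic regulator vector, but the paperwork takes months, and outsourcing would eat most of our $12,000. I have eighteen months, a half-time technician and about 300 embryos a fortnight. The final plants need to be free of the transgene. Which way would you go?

I'd use Agrobacterium and start the morphogenic vector paperwork today. Your bottleneck is regeneration, 11% before any selection. The gun won't fix that, and its messier insertions are harder to segregate away.

1. Spend three months improving regeneration with 1.5 to 2 mm embryos, testing extra copper, proline and PVP alongside Tx430 controls.
2. Meanwhile, build one construct with two guides per gene, and check delivery with a reporter.
3. Transform in months four to eight, adding the regulators, ideally excisable, on arrival.
4. Reserve ten months for regeneration, selfing and screening for transgene-free T1 knockouts.

Choose the gun if Agrobacterium gives little reporter expression or kills the embryos. With no events by month six, edit Tx430, accepting that backcrossing would overrun your deadline.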